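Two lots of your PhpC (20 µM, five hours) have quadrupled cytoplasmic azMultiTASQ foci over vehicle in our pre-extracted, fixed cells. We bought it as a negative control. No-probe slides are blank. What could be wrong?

Probably nothing is wrong, especially with two lots agreeing. PhpC is a G4 destabilizer, so it isn't an inert negative control, and under your protocol it can itself raise cytoplasmic foci severalfold. The cause is unknown. RNA may move into stress granules or similar bodies, which survive pre-extraction and concentrate the probe. Alternatively, remodelling RNA or displacing proteins could expose more probe sites. Less likely, retained PhpC could trap the probe, which no-probe slides wouldn't reveal.

To test G4 dependence, run vehicle, pyridostatin (2 µM, four hours), PhpC, and both, adding PhpC an hour earlier. Look for pyridostatin raising counts less over PhpC alone than over vehicle, in both fold change and added foci.

If you need the cause, repeat vehicle and PhpC with and without pre-extraction, co-stain for G3BP1, and measure total cytoplasmic intensity as well as foci. Include an RNase A well and one given PhpC only after fixation.

G3BP1-positive foci point to granules, so try 5 to 10 µM for one to two hours. An increase seen only with pre-extraction suggests altered retention, so fix first. Higher RNase-sensitive intensity without granules fits greater accessibility or more G4 RNA, which is worth checking with BG4. Foci that appear with post-fixation PhpC and resist RNase suggest trapping, so spin the working solution and wash longer.

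For a dependable negative control, use RNase-treated cells, or compete the probe with excess unlabelled G4 ligand after fixation.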